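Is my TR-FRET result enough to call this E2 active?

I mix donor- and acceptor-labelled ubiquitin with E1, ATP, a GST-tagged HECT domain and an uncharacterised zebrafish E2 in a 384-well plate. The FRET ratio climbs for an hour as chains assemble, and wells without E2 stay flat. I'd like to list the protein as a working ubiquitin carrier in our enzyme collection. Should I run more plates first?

Best answer: More plates cannot settle this. Your blank removes the protein along with its chemistry, and even an unchargeable E2 variant can promote chains with truncated HUWE1. Whether other ligases do this is unknown, so test yours.

Add wells containing an equal concentration of folded, unchargeable E2 with alanine replacing the catalytic cysteine. Separately, incubate wild type with E1, ubiquitin and Mg-ATP, and look on a nonreducing gel for an 8.5 kDa shift that reduction erases. List it as a carrier if it charges and the mutant wells stay flat. If they rise too, transfer remains unresolved.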